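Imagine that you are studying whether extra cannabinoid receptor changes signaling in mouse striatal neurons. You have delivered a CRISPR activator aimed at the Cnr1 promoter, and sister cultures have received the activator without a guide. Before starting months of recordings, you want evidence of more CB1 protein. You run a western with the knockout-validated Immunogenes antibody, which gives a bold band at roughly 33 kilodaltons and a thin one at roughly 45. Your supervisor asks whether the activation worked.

A quick measurement of the bold band would probably have you answer no, even if it worked well. With this antibody, successful Cnr1 activation in mouse neurons tends to leave that band where it was. The response appears in the thin 45 kilodalton band, which becomes about two to five times stronger.

Why doesn't knockout validation protect you? Think about what a knockout asks. It asks whether a signal can exist without the gene. You are asking whether that signal grows with additional transcription, and a band can pass the first test while failing the second.

Some of you will want to add the bands together. Try it with imaginary numbers. Start with 75 units below and 25 above, then triple the upper band. Your total goes from 100 to 150, so a threefold response now reads as one and a half. In general, you get 1 + f(F − 1), where f is the responsive band's starting share and F is its fold change.

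So here is how you proceed. First, and above all, name the upper band as your readout before seeing the comparison. Second, dilute your lysate stepwise and establish a linear range for each band, exposing them separately if you must, since saturation can conceal change. Third, adjust each band for loading and divide by the average for that band in the no-guide cultures. Show both, including the one that stays put. Fourth, ask whether mRNA moves the same way, without demanding the same size. Fifth, get a second opinion from another antibody or from the receptor's response to an agonist.

Be cautious, because the evidence is slim and laboratories do not all agree. Run your own pilot, then confirm it with new samples. We also don't know what distinguishes these bands, so label them by mass. With another antibody, protein or species, you must discover the responsive band afresh.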